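It is easy to announce an amyloid inhibitor too soon. Mix amyloid-beta with a non-ionic amphipol polymer, and the dye that normally lights up its fibrils stays dim. Under the electron microscope, however, fibrils abound. The polymer may be clinging to them and keeping the dye out.

Protein blots can mislead as well. Some complexes hold together in the detergent meant to separate them, concealing attached tags such as phosphate from antibodies. The tags seem absent until longer treatment frees the subunits. In both cases, the thing being sought is there, and its detector apparently can't get at it.

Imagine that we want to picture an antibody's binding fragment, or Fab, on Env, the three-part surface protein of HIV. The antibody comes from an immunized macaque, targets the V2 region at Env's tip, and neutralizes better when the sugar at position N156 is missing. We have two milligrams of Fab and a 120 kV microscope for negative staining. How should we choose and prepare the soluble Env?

Once more a probe must enter a tight space, and exclusion would look like absence. The Fab is our dye, and Env's own subunits are the likely covering. A firmly closed trimer could remain bare while Fab decorates loose subunits, making the antibody seem to tear Env apart.

Separating the subunits, as on the blot, would ruin our picture. Fortunately, Env has an "occluded-open" shape, in which they turn outward and stay connected. This antibody probably needs that shape, and its improved neutralization suggests how to encourage it.

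Remove the sugar with an N156Q substitution, keeping the N160 sugar and other stabilizing changes. Some N156 mutants are more often misshapen and bind poorly to PGT145, an antibody used for purification, so test that binding first and confirm intact trimers under the microscope. Then incubate 10 µg of trimer with 36 µg of Fab in 100 µL overnight at 22°C, alongside the unmodified trimer. The evidence covers few antibodies, so try another Env strain if complexes remain absent.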